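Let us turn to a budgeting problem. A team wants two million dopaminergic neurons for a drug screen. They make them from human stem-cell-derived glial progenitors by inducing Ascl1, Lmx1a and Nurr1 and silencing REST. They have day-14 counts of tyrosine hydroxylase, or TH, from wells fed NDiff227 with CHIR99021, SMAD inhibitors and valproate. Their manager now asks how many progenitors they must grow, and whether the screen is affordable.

Scaling up those counts could overstate the progenitors required about tenfold, because that medium gives glia a poor chance of becoming TH neurons. Media must match the starting cell: fibroblasts profit from CHIR99021 in an N2 base, whereas glial progenitors are held back by it. So rerun the pilot in B27/Neurobasal, keeping doxycycline and growth factors and dropping CHIR99021, the SMAD inhibitors and valproate. Use several batches, since the exact gain is not well established. Then divide two million by the new TH yield per plated progenitor, and cost that.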